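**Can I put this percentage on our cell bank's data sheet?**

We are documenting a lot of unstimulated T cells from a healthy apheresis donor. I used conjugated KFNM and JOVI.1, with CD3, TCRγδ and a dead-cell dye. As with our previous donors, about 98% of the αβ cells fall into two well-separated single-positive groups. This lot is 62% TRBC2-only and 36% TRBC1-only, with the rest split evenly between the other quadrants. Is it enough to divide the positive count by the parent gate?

**Best answer**

Yes, the ordinary calculation is right for this lot.

Direct counting goes wrong when an anti-TRBC2 reagent stains so faintly that real positives overlap the negatives. That can occur with SAM.2 or the original KFN. In healthy cells, the sign is a large double-negative population despite clear TRBC1 staining, and dividing by the summed single positives does not repair it.

Your two separated groups already contain 98% of the cells, and only 1% are unstained. There is no meaningful missing population, and you have seen the same pattern across donors. Finish the analysis as usual:

1. Keep the parent gate as live, single lymphocytes that are CD3-positive and TCRγδ-negative.
2. Place the quadrant boundaries in the gaps between the groups. Your TRBC1 population is well resolved in the full mixture, and with direct conjugates there is no secondary to cross-react.
3. Calculate 100 × TRBC2-only events / all events in the parent gate. Enter 62%, and list the 1% double positives separately so readers know how you handled them.
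4. Record the internal cross-check. Your TRBC1-negative fraction is 62% + 1% = 63%, comfortably within a few points of the direct count.
5. Name both clones on the sheet and attach the plot.

You do not need another antibody or a correction factor. There is also no benefit in reporting the TRBC1-negative figure instead. That estimate is reserved for healthy cells with two clean TRBC1 peaks when no validated TRBC2 stain is available. Your dual stain is also the better approach for patient material, where tumors can lack both chains and TRBC1 alone can yield artificial dim subsets without any cancer.

Performance is not consistent across laboratories, so anyone copying your panel should confirm the same separation in a few healthy donors of their own.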